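Tagging ash shoots is meant to track how badly dieback damages saplings. I read that on trees with dead crowns, surveyors easily end up tagging vigorous sprouts from the base. These can stay surprisingly healthy, for reasons unknown, so the worst trees get flattering scores.

What I take from this is that an average can move merely because different members have been let into it.

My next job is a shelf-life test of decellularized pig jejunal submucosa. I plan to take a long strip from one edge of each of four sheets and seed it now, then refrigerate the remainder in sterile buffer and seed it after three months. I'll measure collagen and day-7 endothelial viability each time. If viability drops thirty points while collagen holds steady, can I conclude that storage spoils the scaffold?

I would be moving across the sheet as time passes, much as the surveyor moves from branches to sprouts as disease advances. My two kinds of shoot are the smooth and wrinkled regions that run alongside each other in this tissue. Smooth tissue gives something like 40 points more viability, with similar collagen. Using it first could produce the whole drop without any spoilage, and using it last could conceal real decay. So I couldn't draw that conclusion.

The surveyor can set rare sprouts aside, but I want a shelf life for both regions. I'll photograph each sheet, separate the regions at their boundary, and randomly assign pieces of each to immediate seeding or storage. Then I'll calculate stored minus fresh viability within each region, with pigs as my replicates.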